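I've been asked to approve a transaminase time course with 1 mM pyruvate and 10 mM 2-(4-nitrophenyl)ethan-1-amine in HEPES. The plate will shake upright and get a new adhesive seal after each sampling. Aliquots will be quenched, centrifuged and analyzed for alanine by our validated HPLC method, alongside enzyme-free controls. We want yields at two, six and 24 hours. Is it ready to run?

This donor makes a red precipitate, so the seal changes catch my eye. When a solid supplies the signal, it matters where the solid ends up, because it scatters light in suspension and can leave on a discarded surface. If I were quantifying the red color, I would shake the plate inverted to collect a transparent layer on clear film, and keep that film on for every reading.

But our number comes from alanine. At 1 mM or less it is fully dissolved, so an aliquot represents the well. Centrifugation removes the red particles before analysis, and losing some of them on a seal doesn't change the alanine concentration. This is ordinary sampling of a soluble product. I'll approve the plan as written, upright and with fresh seals.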